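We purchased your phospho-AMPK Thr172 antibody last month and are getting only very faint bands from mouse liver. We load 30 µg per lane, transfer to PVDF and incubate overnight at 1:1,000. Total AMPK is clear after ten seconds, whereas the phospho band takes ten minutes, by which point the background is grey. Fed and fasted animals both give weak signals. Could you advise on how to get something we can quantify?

My best bet is that phosphate is being lost during collection or lysis, since total AMPK is strong. Blotting conditions come next. I would work in this order:

1. Freeze-clamp liver immediately, keeping anaesthesia and timing consistent, because ischaemia artificially raises Thr172 phosphorylation. Homogenise from frozen in cold buffer with protease inhibitors, 50 mM sodium fluoride, 5 mM pyrophosphate and 10 mM beta-glycerophosphate. Vanadate alone will not protect this site.
2. Block and dilute the primary in 5% BSA in TBST, as milk can weaken phospho signals. Probe a fresh membrane, without stripping.
3. If the signal remains weak, load 50 µg, try 1:500 and use a more sensitive substrate. Four five-minute washes and a more dilute secondary should limit the background.

To find the cause in one blot, run your samples beside lysate from cells treated with 1 µM oligomycin for 30 minutes, plus untreated cells. A strong positive control points to the liver preparation. If that is also faint with BSA and fresh detection reagents, send us the images and lot number so that we can investigate the antibody.

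For quantification, use unsaturated exposures and normalise to total AMPK on a parallel blot. Fasting has variable effects on liver AMPK, so it is an unreliable positive control. Phospho-ACC Ser79 is a useful fallback and often gives a stronger signal.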